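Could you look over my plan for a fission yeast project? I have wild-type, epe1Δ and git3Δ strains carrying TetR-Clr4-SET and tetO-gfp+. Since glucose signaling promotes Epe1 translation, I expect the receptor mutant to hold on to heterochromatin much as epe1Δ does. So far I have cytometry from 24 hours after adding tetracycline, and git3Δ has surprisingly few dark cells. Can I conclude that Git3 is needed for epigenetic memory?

Not yet. At this reporter, git3Δ does not mimic epe1Δ. It is poorly silenced before tetracycline, even though it increases spreading at a native boundary. Your bright cells may never have been off. The cause is unknown and the evidence is limited, so measure the defect in your own strains. The safeguards below are reasoned rather than validated.

1. Run all three strains without tetracycline. Fix the off gate at the 99th percentile of GFP-negative cells, and compare whole histograms with silenced wild type and an unsilenced control. This decides what your endpoint can mean.

2. For strains with matching baselines, as expected for wild type and epe1Δ, calculate retention = final off fraction / initial off fraction. Compare by doublings as well as hours, since slow division exaggerates persistence.

3. If git3Δ is shifted, report an initial silencing defect with inheritance unresolved. Dividing by its starting fraction does not give it wild-type starting chromatin, and the ratio becomes unstable when few cells are off. Do not sequence its late dark cells as a memory population.

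4. If it has a distinct off peak, consider sorting those cells before release. Check H3K9 methylation by ChIP and follow them with and without tetracycline. Any conclusion covers only that subset.

5. Test Epe1 function separately with ade6+ just outside the mating-type boundary, using colony color and RT-qPCR. Expect git3Δ to increase silencing there, though less than epe1Δ.

6. Check that this runs through Epe1. At the boundary, epe1Δ git3Δ should resemble epe1Δ, while activating Pka1 with cgs1Δ should raise Epe1 and reduce spreading in git3Δ. Measure Epe1 protein, because its mRNA does not fall correspondingly.

Extra spreading would not demonstrate inheritance, and weak initial silencing would not show that memory is absent.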